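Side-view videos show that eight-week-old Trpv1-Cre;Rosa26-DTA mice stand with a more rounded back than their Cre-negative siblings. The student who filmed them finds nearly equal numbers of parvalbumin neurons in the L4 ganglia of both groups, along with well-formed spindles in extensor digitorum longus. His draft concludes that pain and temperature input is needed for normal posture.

**1. What could his controls have missed?**

They could miss dead back muscle proprioceptors. These differ molecularly from limb proprioceptors, and some express Trpv1 embryonically, triggering Cre. They are rare at L4 and absent from leg muscles.

**2. What should he add?**

He should compare genotypes for T6-T9 parvalbumin/Runx3 counts, absolute numbers of innervated erector spinae spindles, and VGLUT1 boutons on median versus lateral motor column neurons.

**3. What would change his conclusion?**

Thoracic, back muscle and median column deficits would make lost trunk proprioception a competing, though unproven, explanation for the rounding.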